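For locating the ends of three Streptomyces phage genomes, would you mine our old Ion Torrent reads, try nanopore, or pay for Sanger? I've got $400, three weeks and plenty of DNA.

I'd mine the Ion Torrent reads first, then confirm with Sanger. Ion libraries are usually made by fragmentation and ligation, which generally retains a signal from the ends, so an afternoon with PhageTerm may roughly locate all three. Sharp pileups of read starts suggest fixed ends, and a block of doubled coverage suggests a terminal repeat.

Order outward-facing primers 150 to 250 bases inside each predicted end in week one, and sequence directly from virion DNA. Read well past both predictions and take the coordinates from the traces, since even a sharp Ion pileup can sit roughly 75 bases inside one end of a repeat while the other is exact. Ask for the GC-rich protocol and expect to supply about a microgram per reaction. Six primers and reads should cost roughly $100 to $150, leaving time and money for a second round.

Many Streptomyces phages have 3' cohesive overhangs, which both end-repaired libraries and runoff reads miss. To recover those bases, ligate some DNA, amplify across the junction and compare that sequence with the runoff reads. If a genome shows no clear ends, check whether its terminase groups with headful packagers, since there may be no fixed ends to find.

Nanopore is the fallback if the old reads are too thin or long repeats remain ambiguous. Use a ligation prep on unsheared DNA, though it will probably fit your budget only if someone shares reagents and a flow cell.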